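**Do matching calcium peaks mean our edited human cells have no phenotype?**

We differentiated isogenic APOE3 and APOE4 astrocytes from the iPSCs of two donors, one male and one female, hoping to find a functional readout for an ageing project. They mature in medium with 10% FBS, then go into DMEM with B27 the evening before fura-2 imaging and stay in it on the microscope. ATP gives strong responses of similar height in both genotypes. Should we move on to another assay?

**Best answer:** The overnight switch to B27 stands out. In immortalized astrocytes, losing serum lifts APOE3 peaks to APOE4 height within minutes, hiding a gap of two- to threefold. B27 does not prevent this, and the effect is still there the next morning. Lipoprotein-deficient serum acts similarly, which points indirectly to lipoproteins.

Support comes from just one immortalized pair, so try both baths on your human cells before abandoning the assay.

1. After loading, wash and de-esterify for 20-30 minutes in phenol-red-free DMEM with 10% FBS from a single lot, buffered to pH 7.4.
2. Image one set at 37°C with that serum in both the bath and the 100 µM ATP.
3. Image a second set after five minutes without serum.
4. Image a third after withdrawal followed by five minutes back in serum.

Use at least three independent cultures and test the genotype-by-medium interaction on the rise in F340/F380. Analyze your donors separately, since sex may matter. If withdrawal reversibly raises only APOE3 peaks, confirm it with another lot and record in serum from then on.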